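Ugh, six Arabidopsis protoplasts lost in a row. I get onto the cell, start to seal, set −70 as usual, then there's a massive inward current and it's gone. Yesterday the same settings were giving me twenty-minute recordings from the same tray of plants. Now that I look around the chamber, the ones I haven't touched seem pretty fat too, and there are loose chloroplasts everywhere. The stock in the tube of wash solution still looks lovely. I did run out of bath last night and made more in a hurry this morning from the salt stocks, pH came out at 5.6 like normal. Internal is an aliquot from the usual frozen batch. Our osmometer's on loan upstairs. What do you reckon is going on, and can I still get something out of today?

I reckon the sorbitol or mannitol got left out of this morning's bath. Untouched cells are swelling and bursting while those in wash look fine, which points to a hypotonic bath, and the pH wouldn't reveal that. Your stock is healthy, so today should be recoverable.

1. Put one drop of protoplasts into the new bath and another into wash. Swelling only in the bath within five to ten minutes confirms it.

2. Meanwhile, remake the bath, ticking off each ingredient and checking the stock dilutions. Use your recipe's amount of osmoticum; for scale, 400 mM sorbitol or mannitol is 7.3 g per 100 mL. Don't top up the suspect bottle, since you don't know what's in it.

3. If you can, take both baths and the wash upstairs to the osmometer. Missing osmoticum will show as a shortfall of hundreds of mOsm.

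4. Flush the perfusion lines and clean the chamber, because debris from burst cells spoils seals.

5. Load fresh protoplasts and wait ten minutes. If they hold their size, patch with your usual internal and settings.

If you can't remake the bath, borrow some, or use the wash as a base and add your bath salts, allowing for what it already contains. Keep the stock cool and dark meanwhile, and exclude this morning's six cells.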